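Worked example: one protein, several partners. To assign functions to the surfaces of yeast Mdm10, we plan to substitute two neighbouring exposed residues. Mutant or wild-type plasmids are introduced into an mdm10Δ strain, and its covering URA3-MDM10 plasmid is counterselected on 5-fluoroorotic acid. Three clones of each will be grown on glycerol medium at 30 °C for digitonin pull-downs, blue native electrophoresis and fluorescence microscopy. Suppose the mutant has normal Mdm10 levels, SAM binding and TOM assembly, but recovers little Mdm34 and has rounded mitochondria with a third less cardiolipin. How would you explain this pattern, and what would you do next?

Mdm10 serves both the SAM machinery, where it supports TOM assembly, and ERMES, where it anchors the ER–mitochondria tether through Mdm34. Normal abundance, SAM binding and TOM assembly argue strongly against general misfolding. Mutant and wild type share the same host, shuffle and medium, so those influences should largely cancel.

One difference that might not cancel is mitochondrial DNA loss, which ERMES defects encourage and which can itself alter morphology and lipids. It would have to affect much of the culture, however, and cells lacking functional mitochondrial DNA cannot multiply on glycerol. Glycerol could favour suppressors, but these would tend to soften the phenotype and would hardly explain selective loss of Mdm34 binding across three clones.

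Rounded mitochondria might also purify differently, with extra ER diluting their cardiolipin. Explaining the whole decrease would require about 50% more total phospholipid from contamination, which is unlikely and should be evident from organelle markers.

The pattern is best read as a separation-of-function mutant: the substituted surface is needed for ERMES association but dispensable for SAM function. The rounding and lower cardiolipin fit impaired ER contact and lipid supply, without proving that these residues touch Mdm34 or that Mdm10 transfers lipid. The next steps are to confirm normal Mdm34 input, perform a reciprocal ERMES pull-down and score Mmm1 foci. Site-specific crosslinking would test direct contact, and a mutant on the opposite face that disrupts SAM binding while sparing ERMES would complete the assignment.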